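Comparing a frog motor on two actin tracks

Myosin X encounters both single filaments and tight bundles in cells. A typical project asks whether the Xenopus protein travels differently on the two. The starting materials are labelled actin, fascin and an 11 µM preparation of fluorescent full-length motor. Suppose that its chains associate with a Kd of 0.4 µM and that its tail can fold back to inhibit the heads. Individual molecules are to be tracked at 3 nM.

The most important choice is when to dilute. For total chain concentration C, equilibrium gives free monomer M = (Kd/4)(√(1 + 8C/Kd) − 1). The paired fraction, 1 − M/C, is about 87% in this stock and 1.5% at 3 nM. Taken alone, the latter suggests nearly empty movies. Yet the excess dimers disappear as exp(−k_off·t), so a new dilution begins with roughly sixty times its equilibrium share. Neither Kd nor an assumed on-rate establishes how long they last. Autoinhibition need not prevent measurement either, since the assay picks out whichever molecules move.

Begin with the native protein, without cargo or activating lipid.

1. Confirm that the tag is strictly monomeric and lies away from the tail.
2. Hold the stock at 11 µM, and avoid preparing dilute working solutions ahead of time.
3. Attach the tracks, block the chamber and set the focus.
4. Dilute to 3 nM and load immediately. Return to the concentrated stock for every chamber.
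5. Record for a few minutes at 5–10 frames per second, starting with 30 °C, 50 mM KCl and 1 mM ATP. Plan for runs of roughly three seconds. Use about 2 µM ATP when resolving steps.
6. In unbleached fields, count runs per actin length per minute against time since dilution. Compare the two tracks within the interval that remains productive.
7. Load a control that has been left diluted. A lower count supports the survival of dimers from the stock.

If a forced dimer proves necessary, join the complete antiparallel coiled-coil to a leucine zipper through about twenty flexible residues. Its speed and steps need validation against full-length protein on both tracks.

The evidence covers one motor, and slow dissociation is a likely but unproven explanation, so each orthologue needs these checks. Prompt loading cannot help a stock too dilute to pair or dimers that separate before imaging starts.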